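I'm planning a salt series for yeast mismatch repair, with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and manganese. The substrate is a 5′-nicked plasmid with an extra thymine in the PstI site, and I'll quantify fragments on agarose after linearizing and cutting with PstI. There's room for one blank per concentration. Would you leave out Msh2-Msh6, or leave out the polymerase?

Start from what your gel can tell you, which is only how long the pieces are. Different molecules can arrive at one size, and then they all get the label you were expecting. People purifying nanodiscs, little belted patches of membrane, meet this when discs holding two proteins leave a sizing column at the same point as smaller-belted discs holding one.

Your "repaired" bands can include DNA that was never repaired. PstI nicks the insertion-free strand of your starting site, and if Mlh1-Pms1 has cut the other strand within roughly five nucleotides, the pieces usually come apart. Repair will read high, and an effect of salt on nicking could pass for an effect on completed repair.

So leave out the polymerase. Keep Msh2-Msh6, the other proteins, nucleotides and metals identical, and subtract that tube's percent cleaved at each concentration, treating the correction as approximate. Your other blank should lose the very nicks you need to count. It can also read too high, because Msh2-Msh6 restrains strand displacement by polymerase δ, so don't subtract it. Check mispair dependence in a separate run with Msh2-Msh6(F337A), which keeps that restraint but is defective in binding mispairs.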